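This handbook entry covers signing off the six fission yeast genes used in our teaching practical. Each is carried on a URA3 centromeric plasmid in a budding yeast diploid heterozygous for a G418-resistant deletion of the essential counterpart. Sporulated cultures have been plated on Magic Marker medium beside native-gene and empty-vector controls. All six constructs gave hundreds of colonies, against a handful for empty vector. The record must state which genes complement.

1. Look for constructs resembling empty vector. Those would need tetrad dissection, because plating can hide real rescue, including partial rescue. All six here clearly exceed background, so there is no negative to revisit.
2. Test several colonies per construct on G418, uracil dropout and 5-FOA. Growth on only the first two confirms a deletion strain that needs its plasmid.
3. Enter confirmed genes as "complements by plating", without dissecting, since that evidence suffices.
4. Recheck the controls with each new batch, because laboratories report mixed reliability and the false-positive rate is poorly known.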